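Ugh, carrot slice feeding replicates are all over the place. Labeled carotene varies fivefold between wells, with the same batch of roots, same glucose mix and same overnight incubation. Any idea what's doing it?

Most likely the slices contain different tissue. Carrot's outer phloem and inner core differ in carotene content and synthesis, as do shoulder and tip, and individual roots. Punch equal discs, 1 to 2 mm thick, from the midroot phloem, and put five or six in each well, with every root equally represented.

Next I'd suspect uneven oxygen, since submerged or stacked slices go short overnight. Use a single layer in shallow medium, shake at about 100 rpm and fill the outer wells with water to limit evaporation. Extraction losses come third, so work in dim light with 0.1% BHT, add an internal standard such as apocarotenal and re-extract until the pellet is colorless. Cloudy medium points to microbes taking the glucose, which calls for surface-sterilized roots and filtered medium.

For the quickest check, compare labeled amount with percent labeling in your existing data. A steady percentage implicates extraction or tissue amount, while a variable one points to biology. If the labeled peaks are barely above background, the scatter may simply be noise, so pool more tissue or feed longer.

On the next run, include four wells of neighboring discs from one root. If only those agree, compare treatments within each root. If they scatter too, extract one homogenate in triplicate to separate incubation from analysis.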